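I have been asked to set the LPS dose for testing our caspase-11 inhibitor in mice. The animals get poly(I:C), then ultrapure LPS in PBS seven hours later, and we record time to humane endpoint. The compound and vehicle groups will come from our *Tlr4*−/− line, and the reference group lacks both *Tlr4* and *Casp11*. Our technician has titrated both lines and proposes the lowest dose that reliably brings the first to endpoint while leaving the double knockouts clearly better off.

Could protection at that dose mean something else? In mice with TLR4, it could. Moderate challenges can still need that receptor to kill, even after poly(I:C), so a TLR4 blocker can pass for a caspase-11 inhibitor. I would then need a dose that also overcomes primed *Tlr4*−/− animals.

But every mouse here already lacks TLR4. The compound has no such receptor to block, and the deaths in the titration occurred without it. I will accept the proposed dose and compare compound with vehicle as planned, with the double knockouts alongside.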